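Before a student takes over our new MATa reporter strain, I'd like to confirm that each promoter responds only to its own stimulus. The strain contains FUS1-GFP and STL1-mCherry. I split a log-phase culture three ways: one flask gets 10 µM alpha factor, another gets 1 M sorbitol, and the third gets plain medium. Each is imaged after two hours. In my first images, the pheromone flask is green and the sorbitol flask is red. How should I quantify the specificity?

Keep your design and read the colours in the ordinary way. Red-only yeast deserve suspicion when sorbitol and high-dose pheromone are present in the same culture, since that mixture kills a substantial share of cells and the dead ones can fluoresce red. Your stimuli go into separate flasks, so no cell experiences the mixture. Sorbitol by itself is normally well tolerated, and replacing it with KCl is unnecessary.

1. Grow at least three independent cultures to log phase and split each as you describe. Keep the final volume, nutrient strength and any pheromone solvent equal across flasks.
2. Take the reporter-free parent through the same three treatments to measure autofluorescence. If you have single-colour strains, use them to check bleed-through between channels.
3. Image at two hours with fixed exposures that leave the brightest cells unsaturated. Choose fields in transmitted light so that brightness does not influence your selection.
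4. Outline several hundred cells per sample, applying your normal rules for debris, clumps and visibly damaged cells. Record mean green and red intensity for each cell, then subtract the matching parental background.
5. For each reporter, subtract the untreated median from each treated median. Divide the increase under the other stimulus by the increase under its own stimulus. For GFP, this is the sorbitol-induced increase divided by the pheromone-induced increase, and for mCherry it is the reverse. A ratio near zero indicates good specificity.
6. Plot green against red for individual cells as well, since a median can hide a responding minority. Calculate the ratios separately for each culture and report their spread.

If the repeats resemble your first images, you can tell the student that each reporter is specific at these doses and this time point. The red cells in the sorbitol flask are showing the expected osmotic response.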